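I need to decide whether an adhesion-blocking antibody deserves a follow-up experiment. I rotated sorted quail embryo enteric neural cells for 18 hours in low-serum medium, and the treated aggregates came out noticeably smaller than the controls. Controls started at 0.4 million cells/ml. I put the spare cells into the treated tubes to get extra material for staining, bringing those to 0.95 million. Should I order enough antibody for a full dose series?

Hold the order, because density alone could explain your result. These aggregates restrict their own growth, but their size still tends to drop, and their number to climb steeply, beyond about 0.5 million cells/ml. That effect is too poorly quantified to subtract. Repeat with both arms at 0.3 million, counted after recovery from sorting, and match timing, rotation and composition. Include untreated cells at 0.95 million to check density directly. Measure at least 50 aggregates per arm, and order only if the antibody effect persists at matched density across independent preparations.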